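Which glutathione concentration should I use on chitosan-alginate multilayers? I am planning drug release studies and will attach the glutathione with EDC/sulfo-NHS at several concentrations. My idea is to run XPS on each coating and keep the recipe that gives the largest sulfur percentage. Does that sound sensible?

A sulfur percentage cannot tell you whether a coating survived. On gold, excess N-acetylcysteine thins ultrathin chitosan while sulfur rises and binds the metal, likely through partial coating loss. Thinning also occurs there without a sulfur jump.

That system's default, 4 mg/mL at pH 6.5, may not transfer to glutathione or multilayers. At each concentration, measure the complete bath's pH and compare thickness with buffer-only and coupling-reagent-only controls. Drop any recipe that leaves less film than buffer does, then pick the survivor with the strongest free-thiol peak at 164–165 eV.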